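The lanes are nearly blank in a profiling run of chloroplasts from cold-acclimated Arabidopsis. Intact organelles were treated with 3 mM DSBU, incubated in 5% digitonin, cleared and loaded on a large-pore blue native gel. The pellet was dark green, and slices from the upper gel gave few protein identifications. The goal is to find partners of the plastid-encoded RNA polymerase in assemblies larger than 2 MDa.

Switch to 1% SDS and reduce DSBU to 1 mM. Digitonin extracts progressively less as cross-linking increases. Dodecyl maltoside yields mainly smaller complexes, and Triton X-100 helps only partly. SDS releases the large assemblies while the links keep them joined.

1. Cross-link fresh chloroplasts at 0.3 µg chlorophyll/µL for two hours at room temperature, with 10% DMSO final.
2. Add one volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA.
3. Leave for 20 minutes at room temperature, then spin for two minutes at 20,000 × g.
4. Load 20 µg chlorophyll equivalents without Coomassie, and substitute 0.1% SDS for the cathode dye.
5. Ramp from 0 to 100 V in 45 minutes, then to 460 V across 18 hours.

Lanes may still stain faintly, so assess summed iBAQ and cross-link counts per slice, including an SDS control without DSBU. The polymerase may run far above its usual position near 1 MDa. That could reflect altered migration, so support new partners with interprotein cross-links.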